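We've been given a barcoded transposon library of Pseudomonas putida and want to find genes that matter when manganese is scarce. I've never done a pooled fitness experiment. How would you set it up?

I'd grow the pool side by side in low-manganese and manganese-supplemented defined medium, then compare barcode abundances by BarSeq. First get the barcode-to-gene mapping file and primer protocol from the donor.

- Pilot with wild type and, ideally, a manganese-sensitive mutant. Use MOPS glucose medium in plastic, with Chelex-treated stocks. Restore magnesium and calcium, but only as much iron and other trace metals as growth requires, since iron may mask manganese defects. Look for a modest growth defect that 5 to 10 µM MnCl2 reverses. P. putida may need little manganese, so this could take a depletion passage.
- Recover a whole library aliquot in LB with its selection antibiotic to mid-log phase. Wash twice, preculture briefly in the limited medium and freeze several time-zero pellets.
- Inoculate four cultures per condition at OD600 0.02, with at least a few hundred cells per mutant. About 25 mL suits most libraries.
- Shake at 30°C for six to eight doublings, diluting once if necessary. Harvest both conditions after similar numbers of doublings so fitness scores are comparable.
- Extract DNA, amplify barcodes from about 200 ng, and aim for several million reads per sample.

Calculate gene fitness against time zero with the FEBA pipeline, and prioritize defects that manganese relieves across several independent insertions. Confirm the best with individual mutants, adding manganese, iron and zinc separately to see whether masking occurs in P. putida. Keep hits that iron also rescues, and check manganese specificity in a manganese-importer mutant background.

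If you can't achieve limitation, a chelator such as EDTA is the fallback, with the same add-backs and specificity check.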